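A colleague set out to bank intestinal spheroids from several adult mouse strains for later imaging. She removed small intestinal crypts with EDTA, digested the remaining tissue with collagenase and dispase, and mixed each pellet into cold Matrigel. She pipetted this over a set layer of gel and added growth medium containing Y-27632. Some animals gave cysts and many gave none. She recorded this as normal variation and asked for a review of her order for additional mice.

The order should wait, because these failures are probably largely avoidable. Despite the underlay, her cells were suspended in gel and had no attachment step. Embedded that way, only about a third of mice can be expected to yield, even with Y-27632. She should resuspend in liquid growth medium, spread this on set Matrigel, and incubate for one hour at 37°C. Only after gently removing the liquid should she add the covering gel. Most animals should then produce spheroids. Support comes from a single laboratory, so she should try both formats on her next digest.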